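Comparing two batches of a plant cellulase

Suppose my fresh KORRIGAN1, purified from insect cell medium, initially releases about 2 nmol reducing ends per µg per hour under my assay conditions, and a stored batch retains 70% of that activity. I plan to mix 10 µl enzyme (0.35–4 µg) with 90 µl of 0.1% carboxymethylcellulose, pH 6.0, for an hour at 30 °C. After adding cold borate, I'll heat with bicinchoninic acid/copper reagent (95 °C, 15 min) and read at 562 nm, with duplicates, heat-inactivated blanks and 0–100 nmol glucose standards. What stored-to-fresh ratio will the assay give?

Each cut in carboxymethylcellulose creates one reducing end, which reduces copper to give the purple bicinchoninate colour. A single endpoint tracks activity as long as substrate remains plentiful and the signal stays within the standards.

Could the largest enzyme dose saturate the assay and pull the batches together? At 4 µg, fresh enzyme releases about 8 nmol in the hour and stored enzyme about 5.6 nmol, both well within your standards. The 90 µg of substrate contains roughly 400 nmol of sugar units, so only about 2% of the linkages are cut. Even allowing for carboxymethyl groups blocking many sites, that is too little depletion to compress the difference appreciably.

The assay should give a stored-to-fresh ratio of about 0.70 after blank subtraction, corresponding to roughly 1.4 versus 2 nmol per µg per hour. At 0.35 µg you will be comparing only about 0.5 with 0.7 nmol, so the larger doses, or the ratio of the slopes of product against enzyme amount, will give the most precise value.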